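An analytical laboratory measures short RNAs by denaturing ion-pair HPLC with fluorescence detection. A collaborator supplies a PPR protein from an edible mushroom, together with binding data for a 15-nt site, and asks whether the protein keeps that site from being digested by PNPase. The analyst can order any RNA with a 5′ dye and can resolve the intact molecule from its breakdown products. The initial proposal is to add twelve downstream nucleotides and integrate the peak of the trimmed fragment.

The design follows from the possible fates of one RNA molecule.

1. Let f be the fraction of RNA bound by protein, and assume that digestion destroys essentially all free RNA.

2. Let e be the probability that PNPase engages a bound RNA during the incubation. Let d be the probability that, once engaged, it continues through the site. In this simplified model, the intact fraction is f(1 − e), and the trimmed fraction is fe(1 − d).

3. An exposed tail pushes e towards one, leaving only a trimmed fraction of f(1 − d). PNPase is processive and may displace the protein, so d can also approach one. Both peaks then vanish even if every RNA was bound. Around 8 nt of tail may allow this, and no detector can recover the lost signal.

4. The analyst cannot assume that d is small, but can reduce e by placing the RNA's end under the protein. The RNA should therefore **end 0–1 nt after the complete site**, with a 3′ hydroxyl. The signal is now the intact peak, and no trimmed peak is expected.

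5. To generate it, start with trace RNA and about 1 µg protein in 15 µL, on ice for 20 minutes. Add 0.2 µg PNPase, with 2 mM each of magnesium and phosphate, for 30 minutes at 25°C. Quench, remove protein and inject equal portions.

6. Contaminating nucleases also remove RNA, so calculate survival as the intact area with protein and PNPase divided by the intact area with protein alone. This approximates f(1 − e), so real protection may be partial.

7. Test the assumptions. Survival should increase with protein dose and be near zero with BSA or a matched nonbinding RNA. If it stays at zero, check binding to the same RNA by gel shift.

An intact peak locates no boundary, which calls for a separate tailed RNA and an enzyme such as Dis3. Displacement remains an inference, and findings are inconsistent across laboratories, so digest a tailed version alongside to learn how this protein behaves.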